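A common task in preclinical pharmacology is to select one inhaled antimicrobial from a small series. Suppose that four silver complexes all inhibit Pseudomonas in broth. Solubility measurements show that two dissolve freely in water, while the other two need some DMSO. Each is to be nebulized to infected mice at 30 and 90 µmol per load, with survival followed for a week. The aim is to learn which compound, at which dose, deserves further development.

Preparing all four in 10% DMSO looks fair, but it assumes that the solvent affects every arm equally. DMSO appears to interact with dose. A water-soluble silver complex can lose most or all of its high-dose survival benefit in this vehicle, so that more drug seems to protect less. A solvent-only sham cannot expose the loss because it contains no drug. Use the following design instead.

1. Keep the two soluble complexes in sterile water at both doses.
2. Dissolve the other two in DMSO, and dilute with water to the lowest common percentage that holds their top doses in solution.
3. Include a concurrent infected sham for each vehicle. Add about 1 mM phosphate buffer if the drug-free liquids need ions to nebulize.
4. Add bridging arms, in which the soluble complexes are also given in the DMSO vehicle at both doses. If animals are scarce, retain the high-dose bridges, since a low dose can miss the effect.
5. Calculate benefit as treated survival minus matching sham survival. For each bridged compound and dose, report the interaction, benefit in DMSO minus benefit in water, with a confidence interval.
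6. Compare the shams, then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant test in small groups excludes an interaction.

If benefit depends on vehicle, rank compounds only within a vehicle, and describe other comparisons as comparisons of formulations. If survival falls with dose in DMSO, check airway cell cytotoxicity and consider a DMSO-free preparation, such as nanoparticles, before discarding the candidate.

The evidence for this interaction is narrow and its mechanism is unproven, so there is no correction factor to apply. A common vehicle becomes reasonable once your own bridges exclude a meaningful interaction.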